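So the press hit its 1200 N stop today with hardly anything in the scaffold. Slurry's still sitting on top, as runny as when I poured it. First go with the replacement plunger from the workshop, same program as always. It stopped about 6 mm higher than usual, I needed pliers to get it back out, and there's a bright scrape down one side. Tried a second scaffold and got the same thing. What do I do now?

Stop using the replacement plunger, because it is almost certainly jamming in the bore. The scrape, the pliers and the unchanged slurry all say that the 1200 N went into metal rubbing on metal. Leave the program and mix alone, and don't raise the force limit.

- Clean the die and inspect the bore for scoring or smeared metal, especially where the plunger stopped. Have any raised metal honed off before it damages another plunger.
- Take both parts to the workshop, with the old plunger if you have it. The new one is probably oversize or tapered, though it could be bent or burred. Ask them to measure it at several heights, match the original diameter and lightly chamfer the edge. Without the original, about 0.03 to 0.05 mm clearance on diameter is a reasonable start.
- Try the corrected plunger in the empty die by hand. It should slide and turn past its working depth with finger pressure. If it binds only in the press, check that the die is centred and the plunger's top is square.

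Then do an empty stroke, stopping short of the bottom, and confirm that the force stays near zero. If the old plunger is usable and slides freely, you can carry on with it today. Both scaffolds are probably reusable if you rinse them before the slurry dries.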